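A hasty reader sees the biosensor Nb37 respond and records the whole response as activity of the signalling protein Gs. Yet the sensor also responds to activation of a related family, Gq/11, whether or not it binds them directly. For receptors that engage both, Gs is overstated until Gq/11 is blocked.

Geneticists can misassign an effect in much the same way. The OX40-Cre mouse is used to delete genes in certain T cells, but deletes them in epidermis too. Skin disease may then be wrongly laid on T cells. Both tools are named for one target and reach a second.

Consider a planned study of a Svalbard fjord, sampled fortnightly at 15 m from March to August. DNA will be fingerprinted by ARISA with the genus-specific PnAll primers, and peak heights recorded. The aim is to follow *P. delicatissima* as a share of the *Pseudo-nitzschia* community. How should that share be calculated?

The denominator here rests on a single claim of selectivity, applied to a community that may differ from those used to establish it. Any additional responder gets absorbed into the intended group. The primers act as the sensor does, and cold-water diatoms supply the second response. Dividing by all peaks would understate the species' share, and a seasonal retreat of those diatoms could resemble its rise.

In Arctic waters, PnAll commonly amplifies *Fragilariopsis oceanica*, whose 190 bp product passes the size filter. Unidentified peaks may come from other polar genera. Calibrate sizes with sequenced products, verify the local peaks, and divide only by confirmed targets.

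Suppose a trace held 30 units at 168 bp (*P. delicatissima*), 20 at 147 bp (*P. obtusa*) and 50 at 190 bp. The share would be 30/50, or 60%, rather than 30%, and richness would be two. Report *F. oceanica* and unassigned peaks separately, and sequence any unassigned peak whose inclusion would alter the seasonal pattern.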